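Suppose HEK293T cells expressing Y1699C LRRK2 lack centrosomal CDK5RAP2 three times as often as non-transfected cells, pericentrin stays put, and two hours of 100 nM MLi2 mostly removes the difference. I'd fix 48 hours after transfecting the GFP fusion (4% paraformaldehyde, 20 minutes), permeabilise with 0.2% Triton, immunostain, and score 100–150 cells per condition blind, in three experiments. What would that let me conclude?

The GFP tag could alter LRRK2's folding or location, but to explain your result it would have to create a kinase-dependent effect that removes CDK5RAP2 while sparing pericentrin. That is unlikely, since GFP-tagged LRRK2 generally retains its activity and Y1699C itself increases Rab phosphorylation. Overexpression could contribute, so untransfected cells alone cannot tell you how much is due to the mutation.

Paraformaldehyde can mask centrosomal epitopes, Triton can extract loosely held protein, and washes can dislodge rounded HEK293T cells. However, these steps are shared across conditions, and retained pericentrin shows that centrosomes are present and accessible. They might shift the absolute percentage scored negative, but hardly produce a threefold, drug-reversible difference. Likewise, stress from the transfection reagent should not vanish after two hours of kinase inhibition.

MLi2 also does more than block phosphorylation, as it can move LRRK2 onto microtubules and eventually lower its abundance. Two hours leaves little time for major protein loss, and relocation would still reflect action on LRRK2. At 100 nM it is quite selective, and the accompanying trace of DMSO should be negligible.

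You could conclude that expressing Y1699C LRRK2 reversibly reduces detectable centrosomal CDK5RAP2, largely through its kinase activity, without wholesale loss of the pericentriolar material. The quick recovery favours displacement over degradation. To claim that the mutant does this more strongly than normal LRRK2, add wild-type GFP-LRRK2 at matched expression. Whether it happens at endogenous levels remains a separate question.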